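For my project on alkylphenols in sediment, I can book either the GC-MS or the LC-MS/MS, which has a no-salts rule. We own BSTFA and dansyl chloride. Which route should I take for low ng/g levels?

I'd book the GC-MS and use BSTFA. Selected ion monitoring should reach low ng/g, it avoids the salt issue, and blanks will probably set your limit anyway.

1. Spike 5 g of freeze-dried sediment with labelled standards, ideally carbon-13 nonylphenol and octylphenol.
2. Sonicate three times for 15 minutes with 15 mL of 1:1 hexane and acetone, and remove sulfur with activated copper.
3. Exchange into hexane and clean up on silica or Florisil, checking the elution with a standard.
4. Dry over sodium sulfate and concentrate gently to about 200 µL, avoiding dryness because the lighter phenols evaporate.
5. Add 50 µL of BSTFA and heat at 60 °C for 30 minutes, excluding water and alcohols.
6. Inject 1 µL splitless on a 5% phenyl column, ramping from about 60 to 300 °C. Calibrate nonylphenol with the technical mixture and sum the isomer cluster.

Run procedural blanks and a spiked sediment before using real samples. Nonylphenol comes from plastics, gloves and detergents, so use baked glassware and PTFE-lined caps.

If you need sub-ng/g limits or the extracts stay dirty, dansylation with LC-MS/MS is the better choice. Extract the derivatives into hexane, wash with water, evaporate and redissolve to leave the carbonate behind, clearing this with the instrument manager first. If carbonate is ruled out, try quinuclidine in acetonitrile as the base. It works for estradiol, but check your alkylphenols' absolute peak areas against a carbonate reaction, desalting both alike. Underivatized negative electrospray is a simpler, though usually less sensitive, salt-free option.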